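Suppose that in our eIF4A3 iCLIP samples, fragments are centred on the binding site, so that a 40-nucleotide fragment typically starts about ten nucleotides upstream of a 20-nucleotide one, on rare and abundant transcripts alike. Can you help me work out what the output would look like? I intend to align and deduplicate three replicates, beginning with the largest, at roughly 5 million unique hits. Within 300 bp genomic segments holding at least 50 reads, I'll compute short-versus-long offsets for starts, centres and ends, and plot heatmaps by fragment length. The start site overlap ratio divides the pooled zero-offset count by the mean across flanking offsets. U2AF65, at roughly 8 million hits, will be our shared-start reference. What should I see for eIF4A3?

The overlap ratio asks whether short and long fragments start at the same nucleotide more often than at nearby ones. If cDNAs truncate at a common crosslink, starts coincide whatever the length, producing a spike at zero offset. If fragments share a centre, each extra two nucleotides of length moves the start one nucleotide upstream and the end one downstream.

Having 5 million hits against 8 million might seem to affect the comparison, but depth scales the zero and flanking counts together, so it mainly changes precision. The 50-read cutoff will admit fewer segments from smaller libraries and favour abundant transcripts, but your offset is the same on rare and abundant ones, so that selection will not change the pattern.

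For eIF4A3, expect the start offsets to peak away from zero, with 20-nucleotide fragments starting about ten nucleotides downstream of 40-nucleotide ones. Centre offsets should peak at zero, and the short fragments should end about ten nucleotides upstream of the long ones. Pooling a range of lengths will broaden the start and end peaks. With length on the vertical axis, the heatmaps should show starts and ends fanning out in opposite directions, and centres forming a vertical band.

The start site overlap ratio should be around or below 1, depending on how much of the displaced peak falls in your flanking window, with the smaller replicates agreeing but noisier. U2AF65 should show a vertical start band and a ratio clearly above 1.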